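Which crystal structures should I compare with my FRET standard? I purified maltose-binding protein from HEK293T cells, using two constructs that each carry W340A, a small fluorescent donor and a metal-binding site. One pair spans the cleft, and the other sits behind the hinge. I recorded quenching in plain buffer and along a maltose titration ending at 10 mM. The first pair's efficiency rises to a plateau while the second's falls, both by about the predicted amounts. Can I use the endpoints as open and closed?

The natural first choice is the open structure for buffer and the closed structure for saturating maltose, and here that is right.

That assignment can fail when MBP with a wild-type pocket comes from mammalian cells. It may arrive closed, apparently around a host ligand that survives washing and ion exchange, and then ignore added maltose. Your constructs already carry W340A, which weakens the pocket enough to avoid this, and your opposing, full-sized responses confirm that they start open.

Your top concentration is also sufficient. With a Kd near 280 µM, occupancy = [L]/(Kd + [L]) gives 97% at 10 mM.

For each endpoint, divide donor fluorescence with metal by that without metal. Divide this ratio by the same ratio for a construct lacking the acceptor site, and subtract the result from one to get E. Then calculate r = R₀(1/E − 1)^(1/6) and compare with the β-carbon distances in the corresponding structure. Differences of a few ångströms are ordinary, and you need no further purification or mutagenesis.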